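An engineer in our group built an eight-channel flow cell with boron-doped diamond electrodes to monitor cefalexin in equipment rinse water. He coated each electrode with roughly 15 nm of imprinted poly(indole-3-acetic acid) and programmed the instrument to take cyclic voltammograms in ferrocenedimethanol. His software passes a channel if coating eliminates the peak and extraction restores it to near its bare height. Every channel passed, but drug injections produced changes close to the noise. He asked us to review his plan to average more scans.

The usual practice is to pick a fast, neutral probe and welcome full recovery, but that selects for a current the film no longer controls. Once extracted, the layer is thinner and more porous, and ferrocenedimethanol can react readily with or without bound drug. Averaging will do little for that. He needs a probe that still meets resistance, and for this anionic coating the first candidate is ferricyanide.

He should begin by assigning some channels to non-imprinted films, prepared identically apart from the template. The probe reservoir should hold 10 mM ferricyanide in phosphate buffer at pH 7.4. With scan settings fixed, he should log each channel's bare and coated peaks.

Next he should extract with 0.1 M NaOH, starting at 30 minutes and avoiding methanol or prolonged exposure. The crucial change is the pass rule. The extracted peak, I₀, must climb well above the coated value while staying distinctly under the bare value. Complete recovery should trigger a warning of an unsuitable probe or damaged film.

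The instrument should then flush with a set volume of water, circulate probe-free sample until the response stops changing, flush identically and read I in ferricyanide. Half an hour is a reasonable first incubation, although flow may alter both this and the extraction time. The response is S = (I₀ − I)/I₀.

Evidence for the probe ranking is limited, so he should confirm it in his cell by following both probes from bare electrode through rebinding. The choice should rest on S and its excess over the control channels.

Finally, he should calibrate both film types against log concentration from 10 to 1000 nM, recoating for each measurement until reuse is validated. Replicates matter because films on diamond can reproduce poorly. Matching slopes would point to largely nonspecific uptake. Blank injections, spiked rinse water and challenges with cefadroxil, cefaclor and ampicillin complete the checks.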